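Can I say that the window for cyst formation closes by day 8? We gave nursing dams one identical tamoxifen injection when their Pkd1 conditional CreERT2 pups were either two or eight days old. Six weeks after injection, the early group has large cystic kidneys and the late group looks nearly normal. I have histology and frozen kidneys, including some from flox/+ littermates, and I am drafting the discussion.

Not yet, because the late group may simply have far fewer mutant cells. With delivery through milk, measured deletion can slide from roughly a quarter to around 1% across those ages. That estimate rests on little evidence, so measure both groups using your Cre-positive flox/+ kidneys.

Use droplet PCR for the recombined junction, collecting at least 100 positives. Divide junction/reference by the same ratio in germline deleted/+ DNA to get the deleted fraction. Inside/outside copy ratios cannot resolve 1% and may count excised circles as intact. Claim a window only if the difference holds at comparable deletion.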